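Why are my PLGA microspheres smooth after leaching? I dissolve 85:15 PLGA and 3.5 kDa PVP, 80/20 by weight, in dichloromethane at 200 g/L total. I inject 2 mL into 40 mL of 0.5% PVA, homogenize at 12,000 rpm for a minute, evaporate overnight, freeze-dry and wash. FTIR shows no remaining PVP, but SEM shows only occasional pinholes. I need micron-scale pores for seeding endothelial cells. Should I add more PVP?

Pore size in these particles passes through a narrow maximum as the oil-to-water ratio increases. With your blend, expect submicron pores near 1% v/v, micron-scale pores at 2–2.5%, and little or nothing from 3% upward. You are at 5%, so correct that first.

Multiply your bath volume by 0.02 and inject that much, which is 0.8 mL. Don't cut all the way down to dichloromethane's solubility in water, about 1–1.5%, in the hope of locking the PVP in. The useful range is a little higher. It may be that droplets need time for PVP domains to grow but lose the PVP if they stay liquid too long, though that explanation is untested. Your clean FTIR spectrum cannot tell you when the PVP left.

Since the range has only narrow support, make batches with 0.6, 0.8, 1.0 and 1.2 mL, leave everything else alone, and measure several particles from each by SEM. Fine pores occur on both sides of the peak, so one image won't tell you which way to move. If 2% works and you want larger openings, stay there and raise the PVP fraction, starting with 70/30.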